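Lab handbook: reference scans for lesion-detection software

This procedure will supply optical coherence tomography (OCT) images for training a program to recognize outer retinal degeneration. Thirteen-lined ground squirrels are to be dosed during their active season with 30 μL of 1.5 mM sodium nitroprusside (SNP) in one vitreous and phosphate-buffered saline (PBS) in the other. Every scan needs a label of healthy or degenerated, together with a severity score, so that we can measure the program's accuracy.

The usual shortcut is to label the PBS eye healthy and score its partner against it, but here about half of PBS eyes are damaged too. Some are as badly affected as the SNP eye. The shortcut would teach the program that lesions are normal and understate their severity.

1. Acquire baseline OCT in both eyes, and grade each against its own earlier images, treating the fellow eye as an outcome. This matters most, because the injection record cannot tell you which retina is healthy. Confirm that you can relocate each site and tell new disruption from stable layering.
2. Pilot the damaging dose, leaving half the fellow eyes uninjected and giving the others 30 μL of PBS from a dedicated syringe. This tests whether the second injection matters. Scan both eyes at baseline, day 1 and day 14, since early distortion subsides by days 7–14 and leaves variable outer layer loss.
3. Randomize separate squirrels to vehicle alone, to provide examples from animals never exposed to SNP.
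4. Score outer retinal thinning and lesion extent at several registered sites from day 14 onward, because a single scan may fall between patches.
5. Interpret the pilot only if treated eyes degenerate in both groups. Damage in uninjected fellow eyes means separate controls must stay. Damage confined to PBS-injected fellows casts suspicion on the second injection, so retain separate controls while validating uninjected ones. If all fellows are spared, use them provisionally with continued baseline checks, as a small pilot can miss something that affects only half the animals.

Why does the opposite retina suffer at all? The likeliest explanation is that SNP's effect reaches it, since PBS injection alone causes no such degeneration. The route and the role of the second injection are still open questions. Build the healthy set from baseline and vehicle-only scans, and label all others by their observed change.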